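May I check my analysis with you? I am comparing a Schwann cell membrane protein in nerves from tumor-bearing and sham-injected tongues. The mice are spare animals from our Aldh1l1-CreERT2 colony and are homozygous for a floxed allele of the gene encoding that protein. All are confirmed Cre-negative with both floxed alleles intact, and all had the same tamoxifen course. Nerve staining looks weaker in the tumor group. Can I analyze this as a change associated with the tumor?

Yes. The colony's driver would matter in induced Cre-positive mice, because Aldh1l1-CreERT2 can act in tongue Schwann cells and reduce a floxed protein in the nerves. In such animals, weak staining could reflect gene deletion. Yours have no Cre and their alleles are intact, so tamoxifen had no recombinase to activate. Both groups also share the same allele and drug exposure.

Go ahead with the ordinary tumor versus sham comparison. Stain the groups together, keep imaging settings fixed, and sample corresponding regions of the tongue. Find the bundles with an independent nerve marker so that weakly stained ones are included. Measure your protein within the glial area and subtract local background, which may differ between tumor and normal muscle. Average the bundles from each animal and compare the groups with the mouse as the unit.

If the difference holds, report lower glial staining for the protein in nerves of tumor-bearing tongues. Give the genotype and tamoxifen treatment in your methods. This experiment needs no mapping of driver activity.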